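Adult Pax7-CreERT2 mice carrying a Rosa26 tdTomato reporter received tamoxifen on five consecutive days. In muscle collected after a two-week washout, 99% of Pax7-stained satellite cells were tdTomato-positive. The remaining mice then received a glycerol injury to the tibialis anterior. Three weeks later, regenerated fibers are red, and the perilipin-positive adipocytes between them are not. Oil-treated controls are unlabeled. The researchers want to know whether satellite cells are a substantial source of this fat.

A lineage label reaches a descendant in two stages. The ancestor must recombine its reporter, and the descendant then inherits the altered allele. If a fraction f of adipocytes comes from satellite cells, and a representative fraction p of satellite cells was marked, the expected labeled fraction of adipocytes is L = p × f.

An empty compartment is ambiguous when p is small or unknown, as often happens after one brief pulse. Reporters can then differ greatly in how many cells they mark, and a second one is needed before excluding a fate. Here, however, p was measured in the starting population and is 0.99. Recombination is essentially saturated, so another reporter would have almost nothing left to mark. L is therefore close to f, and the ordinary count answers the question.

1. Take evenly spaced sections through the injured region of each mouse.
2. Stain for perilipin and nuclei, and collect confocal stacks. Adipocyte cytoplasm is a thin rim, so optical sectioning is needed to separate it from neighboring red fibers.
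3. Set the tdTomato threshold using the oil-treated controls, and apply it to every sample.
4. Score an adipocyte as labeled only when the signal lies in its own cytoplasm or nucleus.
5. Divide labeled adipocytes by all adipocytes scored in each mouse. Report the counts and the variation between mice, treating the animal as the replicate.
6. Record the labeling of centrally nucleated fibers in the same sections to show that the traced cells took part in repair.

If the full count remains at or near zero, the researchers can conclude that satellite cells present at induction are not a substantial source of fat after this injury. They can make that statement with the reporter they already have.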